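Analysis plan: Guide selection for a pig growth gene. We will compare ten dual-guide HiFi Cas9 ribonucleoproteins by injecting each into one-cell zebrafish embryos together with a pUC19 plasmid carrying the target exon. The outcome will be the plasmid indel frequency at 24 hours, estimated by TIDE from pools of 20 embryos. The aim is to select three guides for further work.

Only nuclear DNA will be scored, because whole-embryo lysate underestimates plasmid editing and can make active guides appear weak. We adopt this rule on the strength of bench observations rather than a documented comparison.

Each embryo will receive 10 pg of plasmid and 3 fmol of ribonucleoprotein. Cold homogenates will be pelleted, resuspended and centrifuged twice through 1 M sucrose in PBS (5,000×g, 8 minutes, 4°C) before lysis and PCR with backbone primers. We will treat the frequencies as a rough ranking and advance the three guides with the highest nuclear values.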